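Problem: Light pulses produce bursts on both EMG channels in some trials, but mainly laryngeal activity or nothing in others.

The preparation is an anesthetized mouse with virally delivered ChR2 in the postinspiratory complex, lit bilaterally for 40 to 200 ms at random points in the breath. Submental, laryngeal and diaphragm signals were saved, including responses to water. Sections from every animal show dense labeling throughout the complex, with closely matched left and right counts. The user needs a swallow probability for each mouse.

Bursts on both channels can mislead when expression is sparse and uneven. Limited evidence suggests that such animals can produce a response in which the larynx peaks first and activity lasts only while the light is on. Here the labeling is dense and matched between sides, so that cause is absent. Use the ordinary three categories.

1. Measure the water-evoked swallows to establish each mouse's normal timing. If a mouse did not swallow water, review its anesthetic depth.
2. For trials with both bursts, calculate lag as laryngeal peak time minus submental peak time.
3. Note whether activity continues after the shortest pulses end. Regress burst duration on pulse duration separately for each animal and response type.
4. Score a swallow when the lag is positive, activity outlasts short pulses, and the slope is close to zero. Score laryngeal activation when activity is mainly laryngeal and follows pulse length. Score no response when neither channel responds. Some submental activity can accompany laryngeal activation, so flag any trial that is hard to call.
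5. Confirm that the timing criteria accept the water-evoked swallows. Do not demand equal size, because a real light-evoked swallow can be about a third shorter and have roughly half the submental amplitude.
6. Divide the number of swallows by the number of pulses delivered to each mouse. Then use the diaphragm trace to repeat that calculation for each respiratory phase.

The variation between trials is expected when pulses land at random points in the breath. Light is most likely to evoke a swallow during inspiration and early postinspiration, and a missing swallow late in expiration is no sign of a fault. Report the probabilities alongside the cell counts, and analyze the mice as one group.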